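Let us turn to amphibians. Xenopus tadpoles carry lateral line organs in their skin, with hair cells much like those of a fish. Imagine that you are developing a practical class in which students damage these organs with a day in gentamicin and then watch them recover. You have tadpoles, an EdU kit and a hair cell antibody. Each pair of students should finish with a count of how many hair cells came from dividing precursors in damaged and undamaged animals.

Put the EdU into the gentamicin bath from the start, and let the tadpoles recover in plain medium. Borrow the zebrafish schedule as a first attempt: 500 µM EdU throughout the 24-hour exposure, then a 48-hour chase. Controls get EdU alone. Fix, stain, and count double-positive cells in equivalent organs, taking one average per animal.

Why not wait until the drug is gone? EdU records only the DNA synthesis that happens while it is available, and the tissue starts responding when its cells start dying. In zebrafish, division crests some 12 to 21 hours after acute injury. A label added at hour 24 may therefore miss the precursors that matter. Meanwhile, your controls keep growing and taking up label, and the class could see no difference at all.

This explanation is an inference from sparse evidence in fish, so rehearse before term. Try pulses during the damage, after it and spanning both. Count total hair cells at washout and after recovery too. If they return without extra label, question your timing first.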